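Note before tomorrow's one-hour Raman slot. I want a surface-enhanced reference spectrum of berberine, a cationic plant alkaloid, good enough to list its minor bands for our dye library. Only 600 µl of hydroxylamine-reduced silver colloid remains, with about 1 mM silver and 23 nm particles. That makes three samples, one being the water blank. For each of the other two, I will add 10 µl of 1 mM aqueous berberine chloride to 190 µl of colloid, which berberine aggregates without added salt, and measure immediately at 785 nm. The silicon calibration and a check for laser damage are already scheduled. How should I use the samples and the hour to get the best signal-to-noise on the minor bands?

A minor band's height depends on how much berberine sits in the gaps between silver particles, and on how many useful clusters are in the beam. Adding more dye only helps while there is surface left to fill, so let's check that before thinking about exposure.

Your mixture contains 10 nmol of berberine, or 50 µM. The 190 µl of colloid holds about 20 µg of silver, which as 23 nm spheres has roughly 5 square centimetres of surface. Allowing about one square nanometre per flat molecule, a monolayer takes around 0.8 nmol, or 4 µM. Even with tighter packing, you are adding several times what the silver can hold, and perhaps twelve times.

Would that excess matter? Fluorescence should be slight at 785 nm, and ordinary Raman scattering from 50 µM dye is negligible. Damage and calibration are already covered. But berberine is also your aggregating agent, so the dose controls how quickly the clusters grow. A large excess risks driving them rapidly into coarse clumps that enhance poorly and settle out, with little gain in adsorbed dye. Longer acquisition would then mostly add background, and an identical second sample would repeat the problem.

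Too little dye could also fail, because isolated particles this small enhance weakly at 785 nm. However, you can add dye to an underdosed sample, whereas you cannot undo aggregation. I'm confident about the excess, but less sure where the best dose lies, so I would approach it from below.

Dilute the stock to 40 µM and add 10 µl to the first sample, giving 2 µM. Watch a strong band for a few minutes, then step towards roughly 4, 8 and 16 µM using small additions of stronger stock, stopping when the signal no longer improves. Allow about twenty minutes for this, after calibration and the blank. Make the last sample at the best dose and record consecutive short frames for the remaining time. Average the frames from the strong, stable period, and list the minor bands that recur in both samples and are absent from the blank.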